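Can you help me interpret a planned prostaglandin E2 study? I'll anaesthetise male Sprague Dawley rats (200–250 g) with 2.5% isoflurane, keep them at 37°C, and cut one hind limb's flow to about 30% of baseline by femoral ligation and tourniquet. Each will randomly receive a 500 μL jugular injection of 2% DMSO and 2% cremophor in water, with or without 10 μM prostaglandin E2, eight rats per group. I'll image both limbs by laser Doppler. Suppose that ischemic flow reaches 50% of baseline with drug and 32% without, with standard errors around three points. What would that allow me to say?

Let's put the numbers on the board first. We have an 18-point difference, and if each mean has a standard error of three, the difference has one of about 4.2. That gives a 95% interval of roughly 9 to 27 points. The vehicle group barely moves from 30%, so spontaneous recovery and the injection itself explain little. Both groups share the isoflurane, warming, solvents and hypotonic volume.

Now we can ask whether enough drug arrives. We are giving 5 nmol, about 1.8 μg, or roughly 8 μg/kg. From the jugular it goes straight through the lungs, which remove most prostaglandin E2 in one pass. But even if only a tenth survives, spreading it through roughly 15 mL of blood gives a few tens of nanomolar, enough to act on its receptors. So clearance suggests a brief exposure, without making the result implausible.

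Could a systemic effect fool us? Prostaglandin E2 can lower arterial pressure, but that would tend to reduce flow past a fixed obstruction, so it is unlikely to manufacture this rise. It could mislead us if we divided by the other limb and that limb's flow fell, but we are using the ischemic limb's own baseline. The opposite limb then helps show whether the response is general.

We should also consider what the laser sees. It samples mainly superficial microvessels, so the signal chiefly reflects skin perfusion. That limits the claim without undermining the comparison.

We could therefore say that intravenous prostaglandin E2 acutely improves laser Doppler perfusion of the ischemic hind limb in anaesthetised male rats, by about 18 percentage points of baseline over vehicle at the time measured. That recovers roughly a quarter of the deficit. Vasodilation is a reasonable explanation, although the site of action, deep muscle perfusion, lasting benefit and tissue salvage would each need further measurements.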